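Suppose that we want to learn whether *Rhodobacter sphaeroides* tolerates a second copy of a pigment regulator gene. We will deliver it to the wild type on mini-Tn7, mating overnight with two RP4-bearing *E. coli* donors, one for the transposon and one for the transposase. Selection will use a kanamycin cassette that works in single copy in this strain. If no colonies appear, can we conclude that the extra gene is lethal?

Weak resistance is the obvious worry, but this cassette works in single copy. The real difficulty is that absence is being read as evidence, with no measure of delivery. A method with every necessary part can still fail in a particular host, and failed delivery looks exactly like death. Here, a harmless gene could be declared lethal.

In wild-type *R. sphaeroides*, triparental Tn7 mating can give no colonies even though both donors encode transfer functions. Add a fourth strain, a counterselectable helper carrying pEVS104, which improves recovery for unknown reasons. For higher yields, first give the recipient a curable pBBR1 plasmid expressing tnsABCD. Mate an empty transposon alongside the regulator construct, and calculate resistant colonies per viable recipient for each. Suspect lethality only if the empty version repeatedly gives plenty of PCR-confirmed insertions while the regulator gives none.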